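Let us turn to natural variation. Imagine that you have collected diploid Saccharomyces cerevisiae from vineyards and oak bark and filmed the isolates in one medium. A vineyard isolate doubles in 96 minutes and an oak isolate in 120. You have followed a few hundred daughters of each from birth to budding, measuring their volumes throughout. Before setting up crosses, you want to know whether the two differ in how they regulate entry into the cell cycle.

Most of you would ask how much each daughter grows before she buds. But take two newborns of equal size and let both wait 40 minutes. The vineyard cell enlarges by about 33 percent, and the oak cell by about 26. You might go hunting for a weak G1/S inhibitor and end up mapping growth rate.

Wouldn't the oak cell wait longer to compensate? When nutrients set doubling times between roughly an hour and a half and two hours, daughters hardly compensate at all. They keep the schedule for their birth size and bud smaller.

So compare the schedules. Drop cells born in the movie's closing 100 minutes. Trim each isolate's birth sizes to the central 80 percent, slice the common range into ten equal-width bins, and average the oak-minus-vineyard differences in median G1 time. Weigh that against differences between repeat cultures of one isolate.

This rule is empirical, and wild isolates could depart from it. Slow the vineyard strain with other carbon sources and see whether its timing curve holds. Never presume it for mothers or another species.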